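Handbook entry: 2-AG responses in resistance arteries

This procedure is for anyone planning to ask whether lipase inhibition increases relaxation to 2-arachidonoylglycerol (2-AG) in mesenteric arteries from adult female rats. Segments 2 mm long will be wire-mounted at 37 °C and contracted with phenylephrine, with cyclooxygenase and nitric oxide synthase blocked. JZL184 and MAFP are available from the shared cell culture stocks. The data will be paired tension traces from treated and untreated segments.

1. Choose 300 nM JZL184 or 30 nM MAFP. Either enhances 2-AG relaxation here. The 1–10 µM used on cells may relax arteries directly, imitating potentiation or using up the contraction.
2. Give inhibitor alone to one contracted segment and matched vehicle to its neighbour, and repeat in a few pairs. The threshold for inhibitor-induced relaxation is not established, so your working concentration needs this control.
3. Follow tone for 40 minutes plus the length of a full curve, because a slow decline would also distort the result. If it falls further with inhibitor, dilute and retest. If it holds as well as with vehicle, continue.
4. Incubate fresh segments with inhibitor or vehicle for 40 minutes. With contraction stable, add 2-AG cumulatively from 1 nM to 10 µM to obtain the full response range.
5. Repeat with anandamide. Its relaxation is not enhanced at these inhibitor concentrations, so it checks specificity.
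6. Compare areas under the relaxation curves, and report an increase over vehicle for 2-AG, but not anandamide, as selective enhancement.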